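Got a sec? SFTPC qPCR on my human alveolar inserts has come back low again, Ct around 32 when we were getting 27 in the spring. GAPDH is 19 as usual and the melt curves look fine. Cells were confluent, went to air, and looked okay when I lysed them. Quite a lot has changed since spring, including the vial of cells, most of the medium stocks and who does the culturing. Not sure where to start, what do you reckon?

My bet is the new vial, with the medium a close second. Five cycles with steady GAPDH is roughly a 30-fold drop, and cultures can lose SFTPC while looking perfectly healthy.

1. Rerun spring RNA or cDNA alongside today's, with a no-RT control. If spring also reads about 32, replace the primers and reagents before touching the cultures.
2. Compare donor, passage and time spent expanding. SFTPC falls quickly on plastic, so go back to the earliest passage you have.
3. Check the medium against the spring recipe, especially serum and any dexamethasone, cAMP, IBMX, KGF or CHIR. Remake those stocks, check the dilutions and add them fresh at feeding.
4. Watch one seeding and feed with the person now culturing. Compare density, coating, day of lift and harvest day, since unwritten habits often change at handover.

If the qPCR checks out, run a spring-lot vial and the current vial in both current and freshly made medium, with three inserts each and one person handling everything. That separates cells from medium in one round. Save RNA at seeding and at lift to see whether expression starts low or fades, and test for mycoplasma too.

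If everything stays low, or there are no spring cells left, try a new low-passage lot seeded straight onto inserts, and reserve more vials once it passes.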